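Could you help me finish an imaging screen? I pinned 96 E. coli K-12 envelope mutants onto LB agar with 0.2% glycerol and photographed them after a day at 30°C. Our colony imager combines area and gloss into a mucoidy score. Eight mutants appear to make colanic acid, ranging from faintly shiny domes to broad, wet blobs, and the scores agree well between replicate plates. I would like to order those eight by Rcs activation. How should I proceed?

Take all eight forward, and treat their order as undetermined until you have measured RNA. Your imager rewards spreading slime, which can mainly reflect polymer shed from cells. A faintly shiny mutant may keep its capsule anchored while expressing the genes far more strongly than your top scorer.

1. Grow the mutants and their parent at 30°C in LB with 0.2% glycerol to match the screen. Sample exponential and stationary phases, since the order can change.

2. Before harvesting, spin 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by starting turbidity. Cells with anchored capsule can stay suspended, so pouring off cloudy liquid may discard the cells you want. Exclude medium viscosity by checking that resistance survives dilution and that added parent cells pellet normally.

3. Extract RNA, using whole culture if pelleting is poor. Run RT-qPCR for *wza*, with *rprA* as a second Rcs readout. Normalize to 16S rRNA and then to the parent. These values give your ranking.

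4. For total polymer, boil whole culture for 15 minutes, clarify it, digest nucleic acids and protein, and dialyze. Measure fucose against standards with the sulfuric acid and cysteine reaction near 400 nm.

5. For shed polymer, spin an unboiled portion of the same culture at 15,000 × g for 30 minutes and process only the clear top zone. Avoid filtering, because 0.45 µm filters can retain free polymer. Cell-free fucose divided by total fucose is the shed fraction, and the rest is cell-associated.

6. Verify that deleting *wcaJ* or *rcsB* removes both mucoidy and resistance to pelleting.

Do not simply invert the imager's order. The evidence linking appearance to shedding is thin and compares broth with agar, and it is unproven that strong activation causes anchoring. Plot your scores against both transcripts and shed fraction to see what they track.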